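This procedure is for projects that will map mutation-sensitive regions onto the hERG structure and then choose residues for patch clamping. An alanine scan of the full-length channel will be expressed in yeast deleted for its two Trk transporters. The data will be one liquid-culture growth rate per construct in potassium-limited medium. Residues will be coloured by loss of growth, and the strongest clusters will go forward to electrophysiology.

1. Set the KCl concentration by titrating unmutated hERG beside empty vector. Rescue occurs at 5 and 10 mM but not under 2 mM, so selecting at 1 mM would make every residue appear essential. Use your own strain and medium, as the evidence comes from one strain and is inconsistent between labs.
2. For this titration, preculture with 100 mM KCl and wash thoroughly in pure water, since residual potassium can support growth.
3. Follow replicates in inducing medium for four to five days at room temperature, covering 0 to 100 mM and including 5 and 10. Comparable growth at 100 mM establishes only that the cultures are healthy.
4. Adopt the concentration with the greatest repeatable rate difference and a flat vector curve, because this leaves room to see a loss.
5. Require a nonconducting mutant with normal expression and surface delivery to fail there. Growth by itself doesn't prove that potassium crosses hERG.
6. If these checks pass, score the scan against all three controls and choose residues from that map. If they never do, check expression and build the map from another functional assay.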